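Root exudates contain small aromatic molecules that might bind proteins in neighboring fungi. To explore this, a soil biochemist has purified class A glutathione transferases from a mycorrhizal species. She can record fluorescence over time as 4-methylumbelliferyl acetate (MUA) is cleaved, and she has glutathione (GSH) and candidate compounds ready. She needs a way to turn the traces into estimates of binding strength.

Each cleaved MUA molecule yields one fluorescent product, whether water, GSH or enzyme was responsible. Product standards therefore convert an initial slope into a sum of rates.

1. Write that sum for each condition. Without GSH, R₀ = B₀ + v₀, where B is background and v is enzymatic cleavage. With GSH, R₁ = B₁ + v₁. GSH itself cleaves MUA, so B₁ exceeds B₀.

2. Examine the customary subtraction, R₁ − R₀ = (B₁ − B₀) + (v₁ − v₀). Even after background correction, it measures v₁ only if v₀ is zero. Yet fungal class A enzymes can work without GSH, and v₁ may be far larger than v₀ or undetectable. A usable enzyme can thus score below zero.

3. Measure both backgrounds in enzyme-free wells and solve separately: v₀ = R₀ − B₀ and v₁ = R₁ − B₁. Either being clearly positive establishes activity.

4. Choose the enzyme concentration. Product cannot exceed kcat × enzyme × time, so at roughly 0.1 turnover per minute, 2 µM enzyme yields at most about 12 µM in an hour. Use that concentration with 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0, with zero or 5 mM GSH. Read each minute for an hour at 355 nm excitation and 460 nm emission.

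5. Fit kcat and Km in both conditions over 10–800 µM MUA, because simultaneous increases can cancel at one concentration.

6. Add ligand to the GSH-free reaction. Competition multiplies Km by (1 + I/Ki), giving v₀ = Vmax·S/[Km(1 + I/Ki) + S]. Noncompetitive binding divides Vmax instead, giving v₀ = Vmax·S/[(1 + I/Ki)(Km + S)]. Compare fits with MUA (S) up to 500 µM and ligand (I) up to 10 mM to estimate Ki.

7. Verify the assumptions, which rest on just two fungal species. A mock purification should be inactive, product should exceed enzyme, and ligands should not quench standards. Titrate GSH to confirm any suppression.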